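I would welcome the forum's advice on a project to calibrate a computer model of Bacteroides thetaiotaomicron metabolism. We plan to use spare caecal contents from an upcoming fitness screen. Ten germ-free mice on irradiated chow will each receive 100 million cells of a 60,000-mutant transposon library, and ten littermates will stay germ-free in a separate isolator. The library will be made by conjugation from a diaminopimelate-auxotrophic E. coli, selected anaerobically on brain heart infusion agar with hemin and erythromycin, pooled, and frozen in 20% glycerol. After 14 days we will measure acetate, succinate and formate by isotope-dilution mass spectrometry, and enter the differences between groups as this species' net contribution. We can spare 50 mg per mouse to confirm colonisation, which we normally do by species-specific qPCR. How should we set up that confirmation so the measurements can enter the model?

For the difference between groups to belong to this species, I need to know both that it colonised and that nothing else did. Failure to colonise seems unlikely with 100 million cells entering an empty gut. Individual mutant defects should mostly be diluted across the library, although selection over 14 days could shift its composition. Littermates on the same chow deal with most background differences.

What about passengers in the inoculum? The donor needs diaminopimelate, so it should not grow alone on the selection plates. However, E. coli tolerates anaerobiosis and is fairly resistant to erythromycin, and no gentamicin is listed. I can imagine donor cells persisting among dense colonies and being pooled, although lasting colonisation would require cross-feeding or escape from auxotrophy. An unrelated erythromycin-resistant contaminant would face no such barrier on that rich medium. Either would survive freezing and reach only the inoculated mice, where a tiny population could expand.

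Would that matter? E. coli can produce or consume all three acids, depending on the available electron acceptors, and can live on sugars that Bacteroides releases. A second organism could therefore push my measurements either way while the species-specific qPCR looked perfect. Even total 16S qPCR could hide it within the dominant signal.

I would therefore bead-beat each weighed 50 mg sample and use the one extract for both the usual qPCR, expressed per gram, and broad-range 16S sequencing, including the germ-free mice and extraction blanks. As a precaution before gavage, I would plate the library aerobically on rich agar with diaminopimelate, where Bacteroides cannot grow but the donor can.

I would admit data only from colonised mice with no convincing second organism and controls indistinguishable from blanks, entering the differences as net caecal pools after host absorption rather than production rates. I think clean colonisation is considerably more likely than not, but species-specific qPCR alone cannot establish it.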